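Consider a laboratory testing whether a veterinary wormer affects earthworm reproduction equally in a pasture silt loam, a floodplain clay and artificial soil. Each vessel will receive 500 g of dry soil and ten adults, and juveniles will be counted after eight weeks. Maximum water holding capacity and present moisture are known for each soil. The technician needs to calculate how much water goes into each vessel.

Juvenile counts reflect both the chemical and water availability. By capillarity, the suction needed to empty a pore varies inversely with its radius. Soils with different pores therefore exert different suctions at the same fraction of capacity, and the customary 40–60% can leave clay tens of times above artificial soil. Comparable counts thus require a common suction h.

Summing water over the pores still filled gives a retention curve, described empirically by θ(h) = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n). Fit the residual and saturated volumetric contents, θr and θs, and shape parameters α and n to samples packed like the vessels, saturated and equilibrated from 1 to at least 320 hPa.

Artificial soil works at 55% of capacity, so its suction there, about 40 hPa (pF 1.6), fixes h. Converting volume to mass gives w = θ(h) × water density/dry bulk density. Each vessel needs 500 g × (w − present gravimetric content), including dosing liquid.

Expect natural soils to reach roughly 65–80% of capacity. Few soils underpin this target, so confirm that controls breed comparably.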